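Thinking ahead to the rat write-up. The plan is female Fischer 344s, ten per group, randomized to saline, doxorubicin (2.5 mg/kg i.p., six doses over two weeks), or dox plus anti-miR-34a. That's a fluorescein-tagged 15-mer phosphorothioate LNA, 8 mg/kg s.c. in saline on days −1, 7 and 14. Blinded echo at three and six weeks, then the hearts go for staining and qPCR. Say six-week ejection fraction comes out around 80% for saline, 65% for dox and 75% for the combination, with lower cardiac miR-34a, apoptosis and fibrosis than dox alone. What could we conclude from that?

Ejection fraction responds to contraction and loading, so altered hydration or heart rate could move it. Here, however, the ten-point improvement comes with less fibrosis and apoptosis, which a loading change would not readily produce. The fluorescein tag could add background to a green apoptosis stain, but that would tend to count against the combination and would not affect the echo.

The oligonucleotide chemistry might act regardless of sequence, since phosphorothioates bind proteins and can provoke inflammation, and there is no scrambled arm. To explain the result, three modest subcutaneous doses would have to prevent about two thirds of the functional loss, with tissue protection evident four weeks after the last dose. The recognised class effects are mainly hepatic, renal and inflammatory, so protection of that size is unlikely. Inhibiting a p53-induced, pro-apoptotic microRNA is a much more natural explanation.

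The qPCR is the weakest readout because it detects only miR-34a available for reverse transcription. LNA persists in tissue for weeks and can bind its target during extraction or interfere with the assay, lowering the signal even where it was inactive in life. Doxorubicin injury also raises miR-34a, so any protective treatment might lower it. A reduced value could therefore appear without functional silencing. This limits its worth as proof of mechanism, but leaves the echo and histology intact.

The supportable conclusion is that this anti-miR-34a regimen partly protects female Fischer rats from doxorubicin cardiotoxicity at six weeks, preserving about ten of the fifteen ejection fraction points otherwise lost, with less cell death and scarring. Inhibition of miR-34a is the likeliest mechanism, although the qPCR should be presented only as consistent with it. Recovery of targets such as SIRT1 and Bcl-2 would strengthen that attribution, and a matched scrambled LNA would establish sequence dependence. The study would not show lasting protection or that doxorubicin's antitumour activity is preserved.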